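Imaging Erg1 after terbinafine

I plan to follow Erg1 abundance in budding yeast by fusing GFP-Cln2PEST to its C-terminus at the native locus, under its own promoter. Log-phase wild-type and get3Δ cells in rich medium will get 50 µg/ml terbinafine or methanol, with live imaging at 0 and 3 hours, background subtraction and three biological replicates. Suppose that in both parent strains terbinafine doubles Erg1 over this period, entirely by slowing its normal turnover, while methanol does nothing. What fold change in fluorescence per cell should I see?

A protein's abundance reflects its synthesis rate divided by its total rate of loss, including degradation and dilution by growth. Here terbinafine leaves synthesis unchanged and raises Erg1 only by slowing its normal degradation.

Cln2PEST is a degron, which typically shortens GFP's half-life in yeast to roughly 30 minutes. That is useful for following changes in transcription, but fused to Erg1 it adds a second route of destruction that terbinafine should not slow. Protein spared from normal turnover can still be removed through the tag.

Some rough rates show how much this matters. With a 90-minute doubling time, dilution removes about 0.46 per hour. For native Erg1 to double in three hours at that growth rate, its normal degradation must be at least about 0.6 per hour, and at that minimum the drug must block it completely. The degron adds about 1.4 per hour. Total loss of the fusion would then fall from about 2.5 to 1.9 per hour, giving only a 1.3-fold rise. Faster native turnover would preserve somewhat more of the response, while a stronger degron would erase more of it. The exact figure depends on how well the degron works on this membrane-associated protein.

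The fusion will also be dimmer than a stable one, making a small rise harder to measure. Both strains carry the tag, but comparing them cannot recover the lost response, and a nearly flat result could be mistaken for a lack of regulation. Use Erg1-GFP without the PEST sequence, and check it against an immunoblot of untagged Erg1.

With the planned construct, **expect well under twofold in both strains, roughly 1.2- to 1.5-fold and possibly indistinguishable from no change**, with the methanol controls staying near 1.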